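Three days after polyethylenimine carries a gene editor into cultured cells, the edited fraction can start falling. Edited cells probably received the most toxic reagent, and their neighbours outgrow them, even when the edit itself is harmless.

Yeast living on two overlapping halves of an essential gene grow slowly. After one night without plasmid selection, full-length protein can reappear, probably because cells that rebuild the gene multiply faster. In both cases, growth appears to replace burdened cells with unburdened ones.

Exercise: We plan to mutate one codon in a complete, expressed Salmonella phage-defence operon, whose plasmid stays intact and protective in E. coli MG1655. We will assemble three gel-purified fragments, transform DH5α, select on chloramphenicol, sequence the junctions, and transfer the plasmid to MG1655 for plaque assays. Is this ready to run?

Solution: An active system must multiply in a host of unknown tolerance. If it imposes a cost, broken copies will win, like the repaired yeast, and a harmless substitution could look disabling. Marker selection helps in the yeast, but chloramphenicol cannot distinguish broken operons from working ones.

For this operon that is only a suspicion. However, a standard cloning strain can be the wrong first host: one type I BREX operon comes back inactivated from DH10B but correct from its assay strain. Transform directly into MG1655, assemble the wild type alongside, and sequence several whole plasmids. If both constructs show assorted inactivating changes, switch hosts before screening more colonies.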